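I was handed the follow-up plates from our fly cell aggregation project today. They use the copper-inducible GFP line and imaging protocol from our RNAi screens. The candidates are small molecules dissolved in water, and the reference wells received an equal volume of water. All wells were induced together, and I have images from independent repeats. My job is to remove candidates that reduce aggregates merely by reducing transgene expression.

These numbers arise when copper switches on the transgene, the cells accumulate GFP, and the software divides each treated well's brightness by the reference. Every ratio therefore reflects what happened to the reference as much as what the candidate did.

That would concern me if the reference held a supposedly inert dsRNA. Such a molecule can silence a host gene through a short match and lower GFP, letting equally suppressive candidates pass. I would then compare it with untreated cells and an unrelated dsRNA before trusting it.

But these reference wells got only water, in the same volume as the compound wells. There is no RNA to match a transcript, and the slight dilution of the medium is shared. They are already the mock-treated baseline I need, so the ordinary analysis is right.

1. I will subtract background and measure intensity per cell as well as percent positive, because a cell can lose much of its signal and still clear the threshold. I will also check cell counts for toxicity.

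2. I will divide each compound's intensity by that of the water wells on its own plate, then calculate a confidence interval across the independent repeats.

3. I will titrate copper to learn how far expression must fall before aggregation changes, and set my tolerance t below that amount.

4. I will keep compounds with ratios of at least 1 − t, repeating any whose intervals straddle the cutoff. If I choose 10%, the cutoff is 0.90, and it really does represent a 10% loss.

5. I will confirm the survivors from fresh stocks in both the GFP and aggregation lines, then rank them by how little they change expression.

I can report that the retained compounds preserve reporter expression within my tolerance relative to vehicle. No extra reference or correction factor is called for.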